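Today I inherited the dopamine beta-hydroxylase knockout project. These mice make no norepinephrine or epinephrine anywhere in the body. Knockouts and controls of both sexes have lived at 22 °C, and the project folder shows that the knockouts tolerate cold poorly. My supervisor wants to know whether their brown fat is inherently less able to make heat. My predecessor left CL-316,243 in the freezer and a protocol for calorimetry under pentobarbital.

What has to work for CL to raise oxygen consumption? The adipocytes must respond, and the heart and lungs must supply them. Pentobarbital depresses that supply, and mice without norepinephrine probably cannot restore it. Even healthy fat could then look badly defective. Giving everyone the same anesthetic dose would leave that bias in place, so my main measurement has to be in conscious animals. Support for this concern is narrow and the mechanism is inferred, which makes an independent tissue test essential.

Housing matters too. At 22 °C, the controls have recruited their fat, and a warm afternoon will not undo that. To ask about inherent capacity, I need a cohort raised at about 30 °C from birth.

On the day, I will weigh the mice and record them singly at 33 °C, allowing about 90 minutes to acclimate. A saline injection will show me each animal's reaction to handling. After a settling period, fixed for everyone from pilot traces, I will inject 1 mg/kg CL subcutaneously and record for about three hours.

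My outcome is mean energy expenditure (EE) over roughly minutes 40–180 minus the settled baseline, provided that shared window misses both injection spikes. I will fit `induced EE ~ genotype * sex + body mass`, contrast genotypes within each sex, and inspect activity as a competing explanation.

Then I will take circulation out of the question by measuring respiration in fresh, collagenase-digested brown fat. I need steady rates at baseline and after CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM), in that order. Genotypes will run in parallel, with chambers exchanged on repeats. I will report basal and basal-normalized rates alongside depot mass, UCP1, and respiratory chain proteins, since ratios cannot establish total capacity. If all these are normal, any remaining whole-mouse deficit points elsewhere.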